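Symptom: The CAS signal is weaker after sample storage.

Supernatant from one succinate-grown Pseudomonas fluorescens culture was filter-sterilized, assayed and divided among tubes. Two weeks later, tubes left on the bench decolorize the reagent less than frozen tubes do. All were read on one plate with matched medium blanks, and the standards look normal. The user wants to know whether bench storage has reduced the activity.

Treat this as a storage loss. A weak signal warrants parallel cultures on glucose and succinate when you are judging a strain's ability, since an unsuitable carbon source can suppress production. These tubes contain the same cell-free harvest, so growth conditions cannot explain their difference. Calculate (blank − sample)/blank at 630 nm within the linear range, convert with the standards, and correct for dilution. Divide each stored titer by the initial titer to estimate the activity retained. Assay future samples promptly, or freeze them if the frozen tubes have held their value.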